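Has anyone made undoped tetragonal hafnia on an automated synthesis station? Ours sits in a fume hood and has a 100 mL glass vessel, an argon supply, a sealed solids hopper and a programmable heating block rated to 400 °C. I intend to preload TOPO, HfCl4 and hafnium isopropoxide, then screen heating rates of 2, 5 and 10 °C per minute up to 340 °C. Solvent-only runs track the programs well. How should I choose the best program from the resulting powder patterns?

A quick reading of that screen could convince you that these reagents cannot make tetragonal hafnia without a dopant. Gradual heating of a preloaded mixture gives monoclinic rods, and automation does not change that. Every program crosses 200–340 °C with the precursors present, which is probably where the rods nucleate. An extremely fast ramp might work, but no adequate rate has been established. Use your hopper to deliver the solids after heating is complete.

1. Load the hopper in a glovebox with a dry blend of 2 mmol of HfCl4 (0.64 g) and 2 mmol of hafnium isopropoxide (0.95 g as the isopropanol adduct). Keep it sealed and away from the heat.
2. Put only 10 g of degassed TOPO in the vessel and heat under argon. Triphenylphosphine oxide will not do, as it gives monoclinic prisms.
3. Wait until a probe in the liquid reads 340 °C, or 390 °C if you prefer slightly smaller tetragonal dots.
4. Release the entire charge at once under vigorous stirring and argon flow. Keep a shield in place and the vent open to the hood, because flammable, corrosive vapors can form rapidly.
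5. Start with a two-hour hold, and adjust it by sampling.
6. Cool to around 80 °C, then wash with acetone.
7. Collect X-ray or wide-area electron diffraction data, and size a few hundred particles by TEM. Limit the dose, since the beam can convert them to monoclinic.

Aim for an aspect ratio near 1.3, and do not reject dots just above the predicted 3.6 nm stability limit. If the ratio reaches 2, inspect the temperature trace at the moment of dosing. Validate the first batch on your hardware, and remember that broad peaks barely distinguish tetragonal from cubic. Measure the phase again after annealing or removing ligands, since its persistence is untested.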